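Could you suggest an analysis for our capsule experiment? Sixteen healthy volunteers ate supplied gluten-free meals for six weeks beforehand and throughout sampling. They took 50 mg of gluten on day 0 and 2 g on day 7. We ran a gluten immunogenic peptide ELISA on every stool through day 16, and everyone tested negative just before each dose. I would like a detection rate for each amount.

You can score each period directly. Attribution becomes doubtful when a gram-scale dose comes first, because its peptides can reappear a week or more later, even after negative stools. Your first dose was only 50 mg, which should clear in about three days, and normal eating ended six weeks earlier.

Credit positives in the first three days to 50 mg, and those from about twelve hours after the second dose to 2 g. For each amount, divide the volunteers with a positive by the number sampled, and give a binomial confidence interval.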